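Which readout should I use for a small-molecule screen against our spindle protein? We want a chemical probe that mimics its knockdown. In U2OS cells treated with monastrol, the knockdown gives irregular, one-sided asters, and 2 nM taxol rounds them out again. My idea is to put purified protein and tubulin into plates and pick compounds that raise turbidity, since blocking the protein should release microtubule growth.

Before buying plates, find out whether blocking your protein should raise or lower the signal. You have inferred that it holds growth back, but taxol-correctable, one-sided asters can also appear when a protein that drives polymerisation is lost. In that case real inhibitors would reduce turbidity, and you would discard them all.

Run a pilot at 37 °C with 1 µM protein and 1 mM GTP, monitoring 340 nm against buffer and BSA. Use one tubulin concentration too low for controls to assemble, usually 2.5–5 µM, and another at which they assemble readily. The first reveals stimulation and the second reveals suppression. Examine the products under a microscope, because aggregates and bundles scatter light too.

Cross-check in U2OS by timing spindle recovery after an hour on ice, including a zero-minute sample. If the protein stimulates assembly and knockdown delays recovery, screen for a protein-dependent fall in signal. If it suppresses assembly and knockdown hastens recovery, keep your design.

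The literature on this reversal is sparse and inconsistent, which is why your own pilot should settle the choice.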